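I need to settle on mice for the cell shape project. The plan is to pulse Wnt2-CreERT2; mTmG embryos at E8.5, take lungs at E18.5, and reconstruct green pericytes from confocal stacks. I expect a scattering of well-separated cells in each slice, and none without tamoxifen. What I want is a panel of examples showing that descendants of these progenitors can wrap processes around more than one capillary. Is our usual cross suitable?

What would make me change reporters? I know mTmG shows only a small part of this lineage, and that R26R-EYFP would typically give me over ten times as many labeled lung cells. If I wanted to size the lineage, I would be badly misled. If I wanted to say that some cell type never arises from it, I would have to search more closely and then compare reporters in littermates.

But my claim is that cells of a certain shape exist among the descendants. Each convincing green example supports that, however many of its relatives stay unlabeled and whatever the reason they do. Positive mTmG findings in this lineage hold up with EYFP, and I am making no statement about frequency or absence.

Membrane GFP also suits thin processes, and space between labeled cells helps me assign each process to its owner.

So a second reporter would cost months without changing what those examples show. I'll keep the mTmG cross, confirm pericyte identity with a marker, include the uninduced control, and start the matings.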